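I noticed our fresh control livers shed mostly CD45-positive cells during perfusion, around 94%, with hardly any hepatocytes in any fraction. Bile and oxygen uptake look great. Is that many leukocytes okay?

Yes, that's what I'd expect from a healthy fresh liver. The sinusoids hold a large population of leukocytes, including NK cells, T cells and monocytes, and many wash out readily along with any residual blood. Hepatocytes are tightly anchored in their plates and generally stay there unless injured. With good bile and oxygen uptake, your controls are behaving as they should, and I wouldn't change the perfusion.

The 94% tells you the makeup of what came out, so it will be high whenever little else is being shed, even if the total is modest. That matters when you compare these with stored or injured livers, where the CD45 percentage may fall simply because hepatocytes and endothelial cells have joined the mix.

If you aren't already doing so, add counting beads to a known volume of each fraction, record the fraction volume and liver weight, and report each population as cells per gram. For single-pass collection you can add the fractions together. In a recirculating circuit, successive samples come from the same pool, so summing them would count the same release repeatedly.

Keep the procurement flush volume, flow rate and collection times the same across groups, because a more thorough flush removes leukocytes before you ever sample them. Mix each fraction gently just before taking an aliquot, too, as hepatocytes settle within minutes. It's also worth freezing a little supernatant for ALT or AST, which gives you an independent baseline for later injury comparisons.

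If your injured livers already show hepatocytes with this panel, you have all the positive control you need. Otherwise, spike some isolated hepatocytes into one perfusate sample and process it normally to confirm that you'd see them when present. Then carry on, using these livers as your baseline.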